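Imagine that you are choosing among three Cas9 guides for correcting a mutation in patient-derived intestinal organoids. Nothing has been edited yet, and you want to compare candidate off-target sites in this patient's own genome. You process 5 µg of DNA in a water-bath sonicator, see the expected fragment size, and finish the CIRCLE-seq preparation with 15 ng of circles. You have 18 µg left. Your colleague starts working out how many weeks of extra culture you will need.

Replace the sonicator with a fragmentation enzyme, and measure the yield again before you expand those cultures. Three guides and a control take 1,000 ng of circles. At your present 0.3% recovery, that means over 300 µg of DNA. But your colleague is treating that percentage as a constant, and with enzymes it may reach several percent.

Why, if the size was already right? One untested idea is that sonication damages the ends. Every fragment needs two adapters, so the chance of ligating one end gets squared.

So find a digestion time that gives 300 bp, using expendable DNA from the same extraction method. Keep EDTA out, because it inhibits the enzymes. Then take 4 µg of patient DNA through to circles, and divide what comes out by what went in. Divide 1,000 ng by that fraction, and you have your real requirement. At 6%, your 18 µg would just cover it. The evidence here is sparse and your gain may differ, so grow more organoids if your own number says you must.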